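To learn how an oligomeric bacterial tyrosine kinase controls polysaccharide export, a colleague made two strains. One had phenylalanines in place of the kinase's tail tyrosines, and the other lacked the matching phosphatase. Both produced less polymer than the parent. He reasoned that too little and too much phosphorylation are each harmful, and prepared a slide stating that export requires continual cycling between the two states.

Inactivate the kinase with its tail left intact, by changing the catalytic Walker A lysine to alanine. This supplies the unphosphorylated condition that the slide may be missing. Tail hydroxyls can link neighboring subunits, and either phosphate or phenylalanine can sever the link. His two strains could therefore be showing the same defect twice.

He should put the lysine mutation into both the parent and the phosphatase deletion, then assay polymer quantitatively. If the inactive kinase outproduces the parent, phosphorylation is inhibitory and cycling is unnecessary. A double mutant that matches it supports the phosphatase acting through this kinase. If the inactive kinase also produces less, cycling stays possible, alongside protein loss or impaired nucleotide binding.

He should blot for kinase abundance and compare phosphotyrosine between the two phosphatase-free strains, where loss of activity will be visible. Some systems do need kinase activity, and reversal has been seen in just one organism, so the slide should await these results. Even then, targets besides the tail may contribute.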